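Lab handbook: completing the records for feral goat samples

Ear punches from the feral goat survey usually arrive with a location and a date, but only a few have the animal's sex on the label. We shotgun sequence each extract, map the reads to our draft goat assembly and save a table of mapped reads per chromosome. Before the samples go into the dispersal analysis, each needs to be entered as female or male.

Use Rx, the ratio of X to autosomal coverage, with cutoffs taken from the goats themselves.

1. Process every animal with the same reference and filters, because both can move the ratio.
2. Divide each chromosome's mapped reads by its length, so that chromosomes are comparable. Divide the X value by each of the 29 autosomal values and average the ratios to get Rx.
3. Divide the standard deviation of those ratios by √29 to get the standard error (SE), which lets you withhold noisy calls.
4. **Plot all Rx values before choosing cutoffs.** Theory predicts 1.0 for females and 0.5 for males, but both can run low. In sheep mapped to Oar_v4.0, expect about 0.74 and 0.42, even with good modern DNA. Human cutoffs, above 0.80 and below 0.60, then leave ordinary females unassigned. Incomplete assembly is the suspected cause, and extra sequencing will not remove the shift.
5. Confirm two separate modes, then locate them by k-means with k = 2. The upper cluster is XX even if it is far below 1.0. If there is only one mode, add known-sex controls, because k-means will split a single-sex batch too.
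6. Put two cutoffs in the gap, leaving a zone between them for doubtful animals. Call XX when Rx − 1.96 × SE exceeds the higher cutoff and XY when Rx + 1.96 × SE is under the lower. Leave the rest undetermined. The sheep starting values, 0.65 and 0.50, are provisional and specific to Oar_v4.0, so derive our own.
7. Check that the upper mean is roughly twice the lower and that calls match the labelled animals. A tight undetermined group with hardly any females suggests misplaced cutoffs. Investigate mixtures or chromosomal abnormalities in goats outside both clusters.

If the clusters lie near 1.0 and 0.5, conventional cutoffs will do.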